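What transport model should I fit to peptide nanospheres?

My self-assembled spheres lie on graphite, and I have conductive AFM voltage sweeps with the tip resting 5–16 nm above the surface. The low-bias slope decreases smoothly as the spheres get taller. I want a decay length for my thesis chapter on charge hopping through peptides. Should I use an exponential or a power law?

Either fit could end up describing your instrument. Leakage between tip and graphite can also fade with height and may survive to around 20 nm, which covers your whole dataset. Being too far away for direct tunnelling therefore does not establish transport through peptide.

Before modelling, run insulating and conducting particles, such as vaterite and gold, on graphite across and beyond your height range. Keep the tip type and settings unchanged, vacuum-dry everything overnight, and work in a dry atmosphere. Overlay G = dI/dV near zero against h = z(contact) − z(graphite) for all three. Retain peptide points only above the height where the insulator has reached the noise floor and the conductor is still strong.

You may keep most of them, because the evidence is mixed and some setups stop leaking within a few nanometres. Your references will settle that.

If none survive, omit the decay length and write that the observed current was inseparable from leakage. Even surviving points would not identify the carriers or demonstrate hopping by themselves.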